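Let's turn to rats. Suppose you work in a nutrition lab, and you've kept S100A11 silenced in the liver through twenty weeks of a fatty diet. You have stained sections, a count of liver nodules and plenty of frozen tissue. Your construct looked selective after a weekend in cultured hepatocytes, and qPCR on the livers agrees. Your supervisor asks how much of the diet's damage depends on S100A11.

Before answering, go to the freezer. In mouse liver, keeping S100A11 down for a month or more can remove part of its relative, S100A10. The protein can drop while the message stays put, and a few days in a dish won't reveal it. Both your checks could pass regardless.

Does that happen in rats? Don't assume so. Even the mouse evidence is narrow, and labs get mixed results, so look for yourself. Take antibodies that distinguish the two rat proteins, blot treated and control livers, normalize to loading, and divide by the control mean. Set those values beside qPCR from the same animals.

Why bother? In mice with fatty livers, less S100A10 means less scarring but more tumors. Your fibrosis benefit could look too good, and real protection against tumors could be canceled out.

As for fat, labs disagree even on the direction. So if the protein has dropped, silence S100A10 alone in another group, to a similar depth, on your diet. Until you've shown it preserved or restored it, say "the treatment did this."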